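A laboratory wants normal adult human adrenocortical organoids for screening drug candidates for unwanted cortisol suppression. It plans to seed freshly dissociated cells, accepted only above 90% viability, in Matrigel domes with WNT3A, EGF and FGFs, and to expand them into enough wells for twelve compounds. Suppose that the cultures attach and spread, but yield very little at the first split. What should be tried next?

A lethal digest is the natural suspect, but the viability threshold argues against it. Consider instead what the culture format demands. Immobilising scattered cells works when each can generate a complete structure by division. When cells have little capacity to divide and must aggregate, immobilising them probably blocks their route to an organoid, and richer feeding would leave that obstacle in place.

The adrenal cells are the aggregating population in this case, and the dome is the restraint. Adherent growth followed by heavy loss at passaging is how they behave in Matrigel. Adjusting growth factors could consume several specimens, or persuade the laboratory that the screen is impractical.

The next attempt should omit the matrix and allow self-assembly in suspension. Treat 24-well plates with 1.6% Pluronic F-127 in PBS for two hours at room temperature, rinse twice with PBS, and add about 30,000 fresh cells per well in medium. Floating organoids should appear within a week, and spreading on the plastic points to a faulty coating. Start enough wells to run all twelve compounds by passage three, when useful expansion ends.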